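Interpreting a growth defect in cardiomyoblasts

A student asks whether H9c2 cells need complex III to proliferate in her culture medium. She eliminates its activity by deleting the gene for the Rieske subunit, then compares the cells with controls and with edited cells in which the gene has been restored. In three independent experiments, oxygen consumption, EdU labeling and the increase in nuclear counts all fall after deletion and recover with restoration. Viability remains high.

The natural first step is to calculate doublings as log2(final count/initial count) and compare the groups across experiments. Here that is correct. Extra replication across reagent lots is needed when arrest comes from high-dose antimycin A, a fermentation mixture that can stop H9c2 growth with one lot and spare it with others despite similar oxidative signals. This student removed the activity genetically, so no inhibitor lot is involved, and rescue ties the defect to the gene. She can run the comparison and conclude that normal proliferation requires complex III in her medium.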